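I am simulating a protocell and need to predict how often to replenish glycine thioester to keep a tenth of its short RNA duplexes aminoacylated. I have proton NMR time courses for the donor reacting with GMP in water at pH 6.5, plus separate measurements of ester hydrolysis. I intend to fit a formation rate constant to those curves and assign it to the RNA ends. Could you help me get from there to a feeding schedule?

Remeasure formation first, or you will probably overestimate the feeding required. GMP's phosphate monoester strongly suppresses acylation, apparently by raising the diol's pKa. RNA's diester-linked end behaves more like a bare nucleoside, whose 5′-hydroxyl hardly interferes.

Follow 2 mM of your RNA's terminal nucleoside with 200 mM donor in 0.5 M MES, pH 6.5, for at least a day. Fit the esterified fraction of H1′ signal, allowing for hydrolysis, then simulate feeds that maintain 10% charging. Other groups' findings are inconsistent, so compare against your GMP curves and test the schedule on a labelled duplex.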